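Even a clear, centrifuged cell lysate contains DNA and RNA. In assays that detect binding through a fluorescent probe's slower tumbling, these raise the signal without any target, probably by thickening the solution, and so imitate binding.

Psychologists often count choices of the worse option as exploration. After rewards are reversed, that option is usually the former favourite, so a creature of habit scores as an explorer. Each measure can be raised by something it was never meant to detect.

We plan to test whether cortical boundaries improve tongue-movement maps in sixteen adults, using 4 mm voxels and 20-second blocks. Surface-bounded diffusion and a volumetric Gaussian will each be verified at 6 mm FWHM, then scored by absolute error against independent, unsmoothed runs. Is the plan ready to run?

One setting has been equalised, but any unmatched quantity that affects the score can still choose the winner. Gentler averaging acts here as nucleic acid or habit does: it can lower the error without any help from anatomy, flattering the bounded method.

The plan needs two more arms, since even verified FWHM leaves a bounded smoother averaging fewer voxels, particularly when they approach cortical thickness. Averaging can't be digested away like DNA, so equalise it. Smooth unit-variance white noise on each subject's grid, and add a narrower Gaussian giving the same median output variance in grey matter. Add no smoothing too, and require the bounded method to beat both before saying that anatomy improves the maps.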